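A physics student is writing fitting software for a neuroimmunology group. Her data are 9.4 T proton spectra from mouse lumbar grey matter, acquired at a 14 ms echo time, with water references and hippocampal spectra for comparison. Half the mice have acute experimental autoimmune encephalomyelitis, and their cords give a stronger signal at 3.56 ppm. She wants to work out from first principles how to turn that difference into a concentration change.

Most people would begin by scaling a myo-inositol template to match the peak. To see what this estimates, write the spectrum, after accounting for other signals, as

y = mI + gG + noise,

where I and G are unit spectra of myo-inositol and glycine, and m and g are their amounts. Least squares with I alone returns (I·y)/(I·I), whose expected value is

m + g(I·G)/(I·I).

The second term is glycine counted as myo-inositol. The overlap I·G is substantial because the signals are about 15 Hz apart and cord lines typically exceed 20 Hz in width. The amount g is also large, approaching twice m in healthy lumbar grey matter. Extra glycine can thus mimic a myo-inositol increase.

The essential remedy is to simulate both templates for the actual sequence and solve jointly:

I·y = m(I·I) + g(I·G)

G·y = m(I·G) + g(G·G).

The procedure follows from this model.

1. Because g depends on tissue composition and overlap grows with linewidth, use consistently placed grey matter voxels and exclude water lines wider than about 28 Hz.
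2. Because I has signal at 4.06 ppm and G has none, carry the joint fit to 4.2 ppm.
3. Because I cannot imitate G perfectly, dropping G should worsen residuals at 3.45–3.65 ppm. Confirm that this is clear in cord and slight in hippocampus.
4. Because I is spread over low multiplets, m may be the unmeasurable quantity. Require Cramér-Rao bounds within about 15%, give each group's pass count, and leave the change in m undetermined if most fail.
5. Because coupling suppresses I near a 30 ms echo time, look there for a surviving glycine singlet in phantoms and a few mice.
6. Because ratios also depend on their denominator, verify creatine against water.

Glycine is the more plausible source of the increase, although the evidence is thin enough to make these checks necessary. Nothing in the equations establishes gliosis, which requires tissue evidence.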